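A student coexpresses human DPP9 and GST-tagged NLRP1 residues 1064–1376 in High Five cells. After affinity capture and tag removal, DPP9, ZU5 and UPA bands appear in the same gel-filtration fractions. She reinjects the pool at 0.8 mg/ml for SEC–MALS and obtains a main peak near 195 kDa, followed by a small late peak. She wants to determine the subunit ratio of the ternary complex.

Question 1. What did she measure, and why did the proteins copurify?

She measured essentially bare DPP9 dimer, followed by FIIND. They bind well enough to copurify, but exchange quickly, with a Kd around 3 µM. Occupancy is F/(Kd + F), so dilution to a free FIIND concentration, F, of 0.5 µM leaves only about 15% of sites filled.

Question 2. Would more complete autocleavage give her the ternary complex?

It would not. That complex needs a second, unpaired UPA. Her UPA band appears because SDS separates subdomains that otherwise stay firmly joined. In cells, liberating UPA takes degradation of NLRP1's N-terminal portion.

Question 3. What should she change, and how will she know it worked?

She should express UPA from its own virus, with SUMO fused straight onto residue 1213, alongside both original constructs. Endogenous proteases will expose the native N-terminus. Because not all labs see the same behaviour, she should run her original preparation as a control. She should expect a double peak and fit its parts separately. A new front component of roughly 250–265 kDa supports 2:1:1 DPP9:FIIND:UPA under these conditions, whereas loading both protomers would give about 306 kDa.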